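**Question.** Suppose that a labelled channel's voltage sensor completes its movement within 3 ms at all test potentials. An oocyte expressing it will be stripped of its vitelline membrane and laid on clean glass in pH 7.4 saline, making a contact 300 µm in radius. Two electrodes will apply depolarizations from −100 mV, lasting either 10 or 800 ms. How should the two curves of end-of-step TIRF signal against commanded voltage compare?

**Model answer.** Sensor speed alone would make them coincide. However, the observed area is broad, and connects to the bath only sideways, through a sliver of fluid. In such a geometry, widening the contact adds capacitance, narrowing the gap adds resistance, and both delay charging.

Roughly, τ ≈ ρCa²/(6h). Taking resistivity ρ as 0.8 Ω·m, capacitance C as 0.01 F/m², radius a as 300 µm and an illustrative gap h of 5 nm gives 24 ms, or more with folding. The long steps allow the underside to charge, but the short ones stop well below the command. The 10 ms curve should thus be shallower and displaced towards positive voltages, falsely suggesting a slow transition.

To bring the curves together, widen the conducting gap with a hydrated polymer, keeping within the evanescent depth of about 100 nm. An antistick protein such as albumin contributes only a few nanometres. Polyethylenimine, although cationic, makes a working cushion: treat the clean glass for 30 minutes with about 8.6 mg/mL (molecular weight 750,000) in saline, rinse well and leave it covered. Its thickness is unknown, so measure underside charging with the voltage dye di-8-ANEPPS. If that isn't several times faster than the sensor, adjust the coating or reduce the contact area.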